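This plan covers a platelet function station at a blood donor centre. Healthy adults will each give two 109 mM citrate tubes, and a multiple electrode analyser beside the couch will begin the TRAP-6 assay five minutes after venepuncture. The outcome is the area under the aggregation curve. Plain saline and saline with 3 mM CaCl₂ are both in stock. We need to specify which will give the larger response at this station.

The usual choice would be calcium saline, to offset chelation by citrate, but that advantage depends on the blood having rested. At five minutes, its TRAP response is expected to be nearly a third short of the 30-minute value. Plain saline shows essentially no early shortfall and therefore probably yields more aggregation.

We will accordingly specify 154 mM NaCl (9.0 g/L) without calcium. Operators will warm 300 µL, add 300 µL of blood, incubate at 37 °C for three minutes, and start a six-minute recording with 20 µL of 1 mM TRAP-6.

Because this ranking is inferred from sparse data, we will verify it in the first several donors by testing both diluents in parallel at five and 30 minutes. For each time, we will calculate d = saline area − calcium area per donor and report mean(d) ± t × SD(d)/√n, where n is the number of donors and t is the two-sided 95% value for n − 1 degrees of freedom. We expect positive differences early and negative ones later. Every actual delay will be recorded, since the crossover time is unknown.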